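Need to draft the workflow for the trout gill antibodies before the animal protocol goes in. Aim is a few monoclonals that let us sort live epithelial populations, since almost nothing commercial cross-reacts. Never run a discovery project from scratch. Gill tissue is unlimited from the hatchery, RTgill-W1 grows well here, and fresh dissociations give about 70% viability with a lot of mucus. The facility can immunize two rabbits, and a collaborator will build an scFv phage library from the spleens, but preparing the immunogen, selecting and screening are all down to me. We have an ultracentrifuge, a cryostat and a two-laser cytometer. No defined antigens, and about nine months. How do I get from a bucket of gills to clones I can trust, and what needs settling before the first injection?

I'd immunize with fresh gill membranes, then select and screen on live gill cells. Keep RTgill-W1 as a supporting tool, since it won't represent every epithelial population.

Perfuse the gills, loosen mucus with a brief 1 mM DTT rinse, dissociate with EDTA and clean up on Percoll, aiming for 85% viability. Homogenize, clear at 1,000 g and pellet membranes at 100,000 g for an hour. Give roughly 200 µg per rabbit, with three boosts three weeks apart.

Before injecting, settle the dissociation, freeze all doses, and decide how you'll recognize each population, such as Na/K-ATPase staining for ionocytes. Write in preimmune and test bleeds, adjuvant, an optional boost, and spleen and marrow collection about a week after the last injection. Agree on RNA preservation with your collaborator.

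Allow one month for preparation, three for immunization, one for the library and four for selection and validation. Pan two or three rounds at 4°C, depleting on trout blood and spleen cells. If mucus defeats you, use primary gill cultures. Monolayers deposit extracellular matrix, which your immunogen may also carry, so they can select matrix binders. If you use them, check phage recovery on matching cultures decellularized without enzymes. Unless it's at background, subtract on that matrix in every round, including the first, and track cell versus matrix recovery.

Screen about 200 soluble scFvs by flow with a viability dye, then localize unique hits on cryosections. Reformat the best as scFv-Fc, and trust those that sort the same population from several fish, confirmed by marker qPCR.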